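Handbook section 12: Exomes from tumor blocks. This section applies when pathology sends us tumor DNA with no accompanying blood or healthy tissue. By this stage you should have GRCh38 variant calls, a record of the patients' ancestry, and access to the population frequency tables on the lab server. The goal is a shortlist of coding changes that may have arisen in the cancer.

1. Install the current gnomAD release. Older tables omit some very common coding alleles, and upgrading from v2.1.1 can remove tens of percent more variants, depending on the pipeline.
2. Normalize calls before annotation, so that equivalent indels match.
3. Exclude variants whose ancestry-matched frequency exceeds 5% in any exome, genome or local database, because each source has gaps.
4. Record unlisted frequencies as unknown, since absence does not establish rarity.
5. Look up frequently recurring survivors in another local panel, because overlooked polymorphisms mimic cancer hotspots.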